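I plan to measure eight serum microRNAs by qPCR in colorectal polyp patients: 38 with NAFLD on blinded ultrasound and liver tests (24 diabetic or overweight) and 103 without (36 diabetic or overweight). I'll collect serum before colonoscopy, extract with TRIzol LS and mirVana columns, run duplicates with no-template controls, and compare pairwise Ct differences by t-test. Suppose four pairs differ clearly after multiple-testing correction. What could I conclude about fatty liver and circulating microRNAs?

I picture a microRNA leaving a liver cell inside a vesicle or bound to Argonaute. It circulates in a fasted, bowel-prepared patient, sits in a tube while the blood clots, and then meets TRIzol. Its packaging protects it well during ordinary waits, but platelets and damaged red cells can add their own microRNAs. A twofold change in one species could shift a pair by a full cycle, so I would check for haemolysis. Still, a false group difference requires systematically different preparation or handling, and both groups follow the same route. Taking Ct differences within each sample also cancels shared changes in concentration and recovery.

My larger question is whether the cell released that molecule because of liver fat or because of diabetes or excess weight. Those conditions affect 63% of cases and 35% of controls, a gap of 28 percentage points. Only about 0.28 of their effect would therefore appear in the group comparison. To create a one-cycle difference alone, they would need to shift the ratio by roughly 3.5 cycles, or more than tenfold. Put another way, if all 28 pairs are tested, significance requires roughly 0.6 standard deviations, which would demand a metabolic effect of about two standard deviations. That is much larger than I would expect for serum microRNAs. Some contribution is plausible, particularly if the cases are also more severely overweight, but it is unlikely to explain clear differences entirely.

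I would conclude that NAFLD is associated with altered serum microRNA ratios in these polyp patients, probably beyond the imbalance in diabetes and weight. I would support that by adjusting for BMI and diabetes and checking for similar effect sizes in the 14 cases and 67 controls with neither condition. The ratios alone would not establish which member changed, liver origin or causation, and pairs sharing one microRNA may represent a single finding.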